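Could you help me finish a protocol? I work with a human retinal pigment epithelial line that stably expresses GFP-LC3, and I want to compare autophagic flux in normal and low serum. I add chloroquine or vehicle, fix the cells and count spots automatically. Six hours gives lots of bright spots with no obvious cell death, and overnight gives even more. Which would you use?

Your spots arise in several ways. Chloroquine makes autophagic structures accumulate, but it can also drive LC3 onto single-membrane compartments, and the reporter can aggregate. All of this happens in living cells, so neither time is justified yet.

Put the same reporter into a matched line that cannot form autophagosomes. A FIP200 knockout is useful because it retains single-membrane LC3 labeling, but verify that it has little residual autophagy.

Run both lines with drug and vehicle in both serum conditions, sampling from about 30 minutes to six hours and checking lysosomal impairment and viability. At each point, subtract mean vehicle counts from mean drug counts.

Your minimum is when lysosomes are impaired and parental cells reproducibly gain spots. Your maximum is when the knockout starts responding, or sooner if counts saturate or cells deteriorate. Use one time between them for both conditions, even with a partial block, and confirm there that any knockout effect is too small to change your answer.

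I cannot promise that chloroquine leaves such an interval. If it does not, repeat the pilot with another dose or with bafilomycin A1.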